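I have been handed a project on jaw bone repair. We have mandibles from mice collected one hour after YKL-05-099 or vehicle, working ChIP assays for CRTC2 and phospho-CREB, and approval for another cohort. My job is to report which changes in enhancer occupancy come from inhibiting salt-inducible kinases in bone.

I should collect serial serum samples and add a chemically unrelated inhibitor before assigning anything to these kinases. They sit downstream of parathyroid hormone (PTH), but our drug can raise PTH itself. My mandibles could therefore show a full hormonal response that a vehicle comparison would credit to the target.

I will assay PTH, plus any hormones that suppress my genes, at 0.5, 1, 3, 6 and 24 hours. Not every group sees PTH rise with these inhibitors, so I need my own curve.

SK-124 is my candidate comparator, since it can recruit CRTC2 in kidney without raising PTH or phospho-CREB. I must confirm that it leaves PTH steady here and recruits CRTC2 in bone. Otherwise, a negative result could just mean poor exposure.

I also need matched vehicles and a PTH arm with its own time course, because kidney timing and fold changes may not transfer.

I will provisionally call shared inhibitor effects on-target, and those seen only when PTH is elevated indirect. Blocking the PTH receptor should remove only the latter.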